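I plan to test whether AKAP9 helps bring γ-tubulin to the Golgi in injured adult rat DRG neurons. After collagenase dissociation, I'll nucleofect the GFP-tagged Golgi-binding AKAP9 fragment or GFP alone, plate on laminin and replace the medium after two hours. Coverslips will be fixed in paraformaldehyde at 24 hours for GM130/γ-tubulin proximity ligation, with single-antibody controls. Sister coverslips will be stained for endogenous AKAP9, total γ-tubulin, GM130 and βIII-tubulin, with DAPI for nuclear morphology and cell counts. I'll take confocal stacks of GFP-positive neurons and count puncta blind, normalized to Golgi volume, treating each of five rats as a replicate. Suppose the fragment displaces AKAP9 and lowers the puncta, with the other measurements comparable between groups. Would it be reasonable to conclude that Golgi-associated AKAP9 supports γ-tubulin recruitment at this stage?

If fewer puncta were to mislead us, something would have to lower the ligation signal while γ-tubulin stayed at the Golgi. The most specific candidate is the fragment itself, which docks on GM130, one of our two antibody targets. It might mask the epitope, and single-antibody controls would not notice, because they only measure background. However, masking should also dim GM130 staining with that antibody on the sister coverslips, and we are told this is comparable. Subtler interference with ligation remains possible, but nothing here points to it.

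We might also worry that disturbing AKAP9 reorganizes the Golgi and distorts our denominator. Confocal stacks and comparable Golgi measurements argue against that. Comparable total γ-tubulin makes simple protein loss unlikely, while similar nuclei, cell counts and βIII-tubulin weigh against toxicity or selective survival. GFP alone shares the stress of nucleofection. Centrosomal γ-tubulin near the Golgi could contribute some puncta, but one small focus is unlikely to explain a change across the large, dispersed Golgi of these neurons.

Could the timing or preparation undermine the claim? Dissociation cuts the axons, so these are injured neurons, provided we mean injury in culture. Twenty-four hours might have been too short for the fragment to act, but displacement of endogenous AKAP9 is observed directly. An antibody that recognized the fragment would tend to hide that displacement rather than create it. The fragment could displace other GM130 partners as well, which is a general limit of competing fragments, but it matters less for a claim of support than for one of direct binding or strict necessity.

None of these risks survives strongly enough to alter the design, so I would go ahead as planned. Given those results, we could conclude with reasonable confidence that Golgi-associated AKAP9 supports γ-tubulin recruitment in these cultured neurons at 24 hours. The remaining risk of an indirect effect seems modest, and your wording appropriately stops short of claiming anything about microtubule nucleation or axon regeneration.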